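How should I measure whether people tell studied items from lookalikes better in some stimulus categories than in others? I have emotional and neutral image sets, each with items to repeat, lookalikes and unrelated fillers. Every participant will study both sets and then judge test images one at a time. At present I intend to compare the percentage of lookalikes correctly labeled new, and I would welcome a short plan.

That percentage rewards two different events: detecting a change, and failing to bring the original to mind. Separate them by offering "similar" alongside "old" and "new," defined identically for everyone as resembling something studied.

Subtract each person's rate of "similar" answers to fillers from their rate for lookalikes, separately by category. Make this your main outcome and test the category difference within participants. Keep any score based on "new" secondary, and never pool the two answers, because they can lead to opposite conclusions about whether emotion helps.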